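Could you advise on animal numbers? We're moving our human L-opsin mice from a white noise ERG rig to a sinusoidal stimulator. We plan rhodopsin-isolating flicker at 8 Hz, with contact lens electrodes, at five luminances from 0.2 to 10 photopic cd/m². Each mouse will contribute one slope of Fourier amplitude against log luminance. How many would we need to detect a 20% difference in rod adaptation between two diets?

That depends on whether all five points belong on one line. You are reducing each response to a magnitude, which discards its sign. A response that fades and gives way to an opposite one then appears to dip and recover.

Here the discarded information is Fourier phase. Reversed responses at the bright end could flatten your slope, suggesting weak rod adaptation, and more mice would only make that error more precise.

With white noise, rhodopsin isolation in this strain at about 2.5 to 10 cd/m² can yield an upside-down cone-like waveform, almost the size of the L-opsin response. Inversion can occur with sinusoids too, although laboratories disagree, so establish what your stimulator gives before fixing numbers.

Run a pilot with duplicate rhodopsin and L-opsin recordings at every level, matching mean chromaticity and including a steady background. Reference phase to pigment excitation, since individual LEDs may run in counterphase. Look for an amplitude dip with an abrupt phase shift, leaving the rhodopsin response roughly opposite to the L-opsin response. At one frequency a delay can mimic reversal, so confirm doubtful levels on the white noise rig. Report inverted levels separately, fit slopes only where the response remains rod-like, and calculate your sample size from the variation in those slopes.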